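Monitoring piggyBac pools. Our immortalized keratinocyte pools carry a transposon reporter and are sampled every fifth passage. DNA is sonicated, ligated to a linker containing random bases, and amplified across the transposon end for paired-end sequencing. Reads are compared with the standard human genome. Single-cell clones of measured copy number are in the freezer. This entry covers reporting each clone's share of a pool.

All reads from one insertion share a flank, so a local difference from the reference can fail them together.

1. Use BWA-MEM without a whole-read identity cutoff, because BLAT at 95% can silently erase even a dominant clone.
2. Require high mapping quality and three exact genomic bases at the junction, to exclude doubtful placements.
3. Divide each site's distinct random tags by the all-site total. Shear lengths undercount large clones even after correction.
4. Test filters on frozen clones, since dropout is site-specific. With k copies, expect k sites near 1/k each.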